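Ten micromolar ADP can produce no detectable arrestin response in cells packed with its receptor, P2Y1. So many receptors are spontaneously active that arrestin has been recruited before the ligand arrives. Reducing receptor DNA lowers the baseline and uncovers the response.

TRPM6/TRPM7 ion channels offer a second case. When overexpressed they are reported to ignore inhibition by magnesium-ATP, yet native channels in mouse trophoblast stem cells are substantially inhibited. The reason is unresolved. What the cases share is a pattern, in which high abundance leaves activity on when it should be low.

**Practice problem**

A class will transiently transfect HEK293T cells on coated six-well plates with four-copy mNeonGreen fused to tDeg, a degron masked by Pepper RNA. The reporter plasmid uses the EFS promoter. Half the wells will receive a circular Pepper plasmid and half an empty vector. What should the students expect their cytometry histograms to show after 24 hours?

**Working**

Look for a low state that must be maintained against a large supply of protein. Wherever supply exceeds the means of control, that state drifts upward and the gap between conditions narrows.

| Part | Receptor | Channel | Reporter |
|---|---|---|---|
| Abundant component | P2Y1 | TRPM6/TRPM7 | Tagged mNeonGreen |
| Expected low state | No agonist | Magnesium-ATP present | No Pepper |
| Seen with overexpression | High baseline | Persistent current | Green control |

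Students expecting dark versus bright could wrongly decide that the degron is broken.

**Answer**

Expect two green populations, about twofold apart. The size is a fact about this system and cannot be deduced from the table. Although milder than full CMV, EFS makes too much reporter for cells to stay dark, probably more than they can degrade.

For a clear demonstration, use UbC, which gives a nearly dark control and roughly tenfold activation. Weaker is not always better, since miniCMV gives roughly sixfold. Cutting the DNA dose, as for the receptor, may help but needs testing. Before the class, try UbC and miniCMV with and without Pepper, and divide the mean fluorescence values to confirm the choice.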